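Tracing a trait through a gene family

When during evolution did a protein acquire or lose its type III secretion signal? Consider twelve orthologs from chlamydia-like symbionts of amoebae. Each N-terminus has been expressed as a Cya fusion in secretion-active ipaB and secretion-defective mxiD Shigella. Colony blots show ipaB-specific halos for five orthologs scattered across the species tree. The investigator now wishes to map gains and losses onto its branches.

Every inferred loss depends on a trustworthy negative, and a colony blot cannot supply one. Well-expressed fusions are often secreted without forming halos, so a signal conserved throughout the family could look patchy.

The seven other orthologs must first be examined in liquid culture. Exponential cultures of both strains are centrifuged, and pellets are immunoblotted for Cya next to supernatants concentrated about 25-fold. Each blot is reprobed to show that cAMP receptor protein stayed in the cells and that ipaB secreted IpaD.

Counting every visible band would create the opposite error, since a highly expressed ortholog may shed a meaningless trace. Compare instead the exported proportion, (S/c)/(S/c + P), with those of known secreted and non-secreted fusions. Here S and P are unsaturated supernatant and pellet intensities, and c is the ratio of culture volumes they represent.

Code clear ipaB-only export as present, and no export or such a trace as absent. Code failed expression, failed controls or mxiD release as missing data. Before accepting a loss, check the start codon against the other orthologs, because the wrong segment may have been fused.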